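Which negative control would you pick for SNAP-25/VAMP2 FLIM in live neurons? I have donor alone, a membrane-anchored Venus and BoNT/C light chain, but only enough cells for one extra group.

I'd pick donor alone. Without the unquenched lifetime measured in your own neurons, you can't calculate FRET efficiency or fit a bound fraction reliably. Use the same donor-tagged SNARE, ideally with its untagged partner, and match culture age, medium, temperature and imaging day.

Its limitation is that it shows FRET is present without proving that assembly causes it. The other two become useful once you have that baseline:

- BoNT/C light chain tests which part of the signal needs ternary complexes, but it won't give you a zero in boutons. It cleaves syntaxin and the end of SNAP-25, leaving N-terminal tags in place. Axon shaft FRET nearly vanishes as post-fusion complexes clear, but boutons can keep roughly half their signal, probably because SNAP-25 and VAMP2 still pair at active zones. Judge cleavage by syntaxin staining and loss of the shaft signal. Image as soon as that signal has gone, usually after a day or two, because the toxin makes neurites degenerate.
- Membrane-anchored Venus is best if expression is high and crowding is your main worry. It needs to match your acceptor's location and density, so a plasma membrane anchor is a poor substitute for vesicular VAMP2.

You may be able to get two controls from your one group. Transfect sparsely with the donor and deliver the acceptor separately, for example by virus at partial coverage, so that each dish contains some donor-only neurons. Confirm these by exciting Venus directly, then spend the extra group on membrane-anchored Venus. Ordinary cotransfection is less useful for this because most cells take up both plasmids.

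You can also check for crowding without extra cells by plotting bouton lifetime against acceptor intensity. Shortening that levels off and depends on the acceptor-to-donor ratio supports binding. A steady decline with acceptor density could be bystander FRET or binding well below saturation, so it needs the Venus control. At the end of the session, bleach Venus in a few boutons and check that the lifetime recovers, bearing in mind that Venus photoproducts can contaminate a cyan channel.

Aim for at least 1,000 photons per bouton for a mean lifetime, and pool to 10,000 or more for a two-component fit with the donor lifetime fixed.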